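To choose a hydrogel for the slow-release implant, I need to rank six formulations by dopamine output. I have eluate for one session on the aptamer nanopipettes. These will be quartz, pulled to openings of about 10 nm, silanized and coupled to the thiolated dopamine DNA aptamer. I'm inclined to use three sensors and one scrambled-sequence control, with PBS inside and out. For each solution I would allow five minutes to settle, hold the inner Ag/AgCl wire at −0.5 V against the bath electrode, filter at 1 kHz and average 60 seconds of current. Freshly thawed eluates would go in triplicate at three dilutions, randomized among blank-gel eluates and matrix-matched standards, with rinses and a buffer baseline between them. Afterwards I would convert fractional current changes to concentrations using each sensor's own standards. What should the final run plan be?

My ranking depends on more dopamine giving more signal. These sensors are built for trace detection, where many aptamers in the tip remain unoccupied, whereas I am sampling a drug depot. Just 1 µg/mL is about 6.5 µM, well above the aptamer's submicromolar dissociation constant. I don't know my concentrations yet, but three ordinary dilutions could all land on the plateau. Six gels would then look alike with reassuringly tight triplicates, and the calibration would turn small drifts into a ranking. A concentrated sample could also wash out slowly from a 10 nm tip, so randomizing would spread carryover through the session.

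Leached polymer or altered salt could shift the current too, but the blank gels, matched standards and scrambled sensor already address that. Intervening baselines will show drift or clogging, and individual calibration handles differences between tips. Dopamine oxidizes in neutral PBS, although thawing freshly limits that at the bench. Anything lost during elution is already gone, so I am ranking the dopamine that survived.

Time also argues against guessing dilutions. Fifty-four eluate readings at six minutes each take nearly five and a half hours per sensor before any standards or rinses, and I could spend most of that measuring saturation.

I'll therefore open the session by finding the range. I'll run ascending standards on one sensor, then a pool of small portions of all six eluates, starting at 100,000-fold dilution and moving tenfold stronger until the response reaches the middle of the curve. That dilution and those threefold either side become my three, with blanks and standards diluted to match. All of this presumes there is a curve to find, so what tells me that −0.5 V will give one? These tips rectify, and the polarity that passes more current need not be the one that changes more on binding. Experiment, rather than deduction, suggests an answer, though the data on such sensors are still sparse. Their high-current branch, at negative inner bias, often barely follows concentration, while dopamine reduces the low-current branch at positive bias by around ten percent toward saturation. I could easily mistake that flat response for a plateau or a dead sensor, and no dilution would cure it.

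I'll therefore do both the range-finding and the randomized run at +0.5 V, inside relative to the bath. Full voltage sweeps during the opening standards will check, at no cost in eluate, that the positive current really falls with dose. With the other controls as drafted, I'll convert fractional decreases using each sensor's own standards and rank the gels on in-range readings that agree across dilutions.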